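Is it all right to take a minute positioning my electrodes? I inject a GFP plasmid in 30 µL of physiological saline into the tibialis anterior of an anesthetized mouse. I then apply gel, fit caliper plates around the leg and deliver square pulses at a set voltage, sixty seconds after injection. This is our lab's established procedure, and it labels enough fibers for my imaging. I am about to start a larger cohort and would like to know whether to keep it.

Your DNA is in saline, and that settles the matter in favor of keeping your routine.

A minute is costly when DNA is injected in a nonionic carrier, such as isotonic sucrose, and pulsed at constant current. The carrier lowers conductance G, so the voltage V = I/G rises and the field rises with it. Living muscle erases much of that drop within a minute and all of it within about five, probably as ions enter and fluid disperses. People using that arrangement should pulse immediately.

Saline is already full of ions and tends to raise muscle conductance, so you have no period of low conductance to catch. Your stimulator also holds voltage fixed, which means that a change in conductance mainly changes the current drawn. Rushing could spoil your plate placement without strengthening the field.

Run the cohort as usual:

1. Use the same DNA concentration, volume and injection site in every mouse, so that doses are comparable.
2. Apply gel and seat the plates over the injected region. Make sure that gel does not bridge them, since it would carry current around the leg.
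3. Read the gap and set the voltage to your established nominal field multiplied by that distance. For example, if your protocol specifies 200 V/cm, a 0.4 cm gap needs 80 V.
4. Deliver your normal pulse train at sixty seconds, and note any departure from that time.
5. Record the delivered voltage and current. Unusually low current suggests poor contact, while unusually high current suggests a gel bridge or leaked fluid.
6. Image all the muscles at the same interval after treatment.

Revisit the timing if you ever adopt a nonionic carrier to strengthen the field. With your present solution, the minute spent on careful placement is reasonable.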